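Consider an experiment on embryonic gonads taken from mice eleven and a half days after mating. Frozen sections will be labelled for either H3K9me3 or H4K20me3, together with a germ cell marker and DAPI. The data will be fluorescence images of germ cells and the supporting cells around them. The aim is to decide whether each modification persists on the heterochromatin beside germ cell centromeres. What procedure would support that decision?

A fluorescent focus depends both on the mark being there and on the preparation letting it be detected. In these germ cells, both marks persist at reduced levels, yet routine preparation makes them fade or vanish while somatic staining stays normal. The epitopes may be less available, or weak signals may simply be missed.

It follows that somatic cells cannot vouch for a negative germ cell. You must vary the preparation instead. Fix tissue for three hours in ice-cold 4% paraformaldehyde, section it and remove the embedding medium. Post-fix one section for 30 minutes at 37 °C, which retains both marks, and its neighbour for 10 minutes at room temperature. With staining and imaging held identical, signal unique to the first exposes a false loss.

Because some targets escape this rescue, a second route is needed. Make spreads by slowly drying freshly dissociated cells on slides covered with fixative containing Triton X-100, then compare mean germ and somatic intensities over DAPI-dense regions.

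Count a mark as present if either route reveals it, and as reduced if it measures lower.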